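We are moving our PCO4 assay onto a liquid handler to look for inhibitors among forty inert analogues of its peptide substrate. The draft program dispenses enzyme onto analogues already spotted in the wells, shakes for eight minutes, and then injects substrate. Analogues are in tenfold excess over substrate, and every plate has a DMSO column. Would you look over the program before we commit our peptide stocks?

PCO4's rate depends on what it encountered before the reaction began. Minutes spent with an unreactive substrate analogue can lift it several-fold above control, enough to disguise an inhibitor as an activator. Your shaking step provides that exposure, and the DMSO column has no equivalent effect to cancel it.

Swap the two dispenses. Put double-strength substrate with TCEP onto the spots, mix, and start with an equal volume of double-strength enzyme containing Fe(II) and ascorbate. Run the original order on a companion plate, holding the mixes for six minutes at 25 °C in both cases. Add unrelated-peptide wells beside each DMSO column.

Program formic acid quenches at 0, 0.5, 1, 1.5, 2 and 5 minutes, and fit each condition only while it is linear. Divide every slope by its own plate's DMSO slope.

Take hits from the swapped program, where the ratio must fall below one by more than control scatter, and use that program for dose-response confirmation. On the companion plate, higher ratios point to priming and lower ones to slow inhibition.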